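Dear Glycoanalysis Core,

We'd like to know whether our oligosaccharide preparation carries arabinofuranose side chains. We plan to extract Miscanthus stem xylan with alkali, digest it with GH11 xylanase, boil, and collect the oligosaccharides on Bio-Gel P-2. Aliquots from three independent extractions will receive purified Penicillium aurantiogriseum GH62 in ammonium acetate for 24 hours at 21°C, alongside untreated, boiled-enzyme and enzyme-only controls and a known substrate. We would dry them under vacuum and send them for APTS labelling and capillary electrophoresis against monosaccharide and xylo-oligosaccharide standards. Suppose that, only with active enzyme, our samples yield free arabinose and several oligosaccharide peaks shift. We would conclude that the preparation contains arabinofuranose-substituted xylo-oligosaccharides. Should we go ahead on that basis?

For this conclusion to be wrong, we would need active enzyme to release arabinose and move oligosaccharide peaks without there being arabinofuranose on the xylo-oligosaccharides. The most plausible alternative source is pectic arabinan carried through the alkali extraction, since some GH62 enzymes act weakly on it. But GH11 would not cut that polymer into small fragments, so it should largely separate from them on P-2. Residual polymer might contribute free arabinose, but it would hardly explain several discrete peaks shifting in a xylanase digest of grass stems, where arabinoxylan is abundant.

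Could a contaminating enzyme move the peaks? A xylanase or xylosidase would disappear on boiling, just as GH62 does, so the boiled control cannot exclude it. However, the enzyme is purified, backbone cleavage would probably show with the known substrate, and it would not itself release arabinose. We would need two coincident problems to mimic the result. The original GH11 has been boiled, and any surviving activity would also act in the untreated aliquots.

Then we have the labelling chemistry. Ammonium can compete with APTS during reductive amination, but ammonium acetate is volatile and vacuum drying should remove most of it. Any residue would weaken labelling in the matched controls too, rather than create an enzyme-dependent pattern. Alkali strips acetyl and feruloyl esters while leaving the arabinosyl linkages largely intact. GH62 can miss doubly substituted xylose or capped side chains, but that would make us underestimate substitution, and our claim concerns only its presence.

We can go ahead as planned. If free arabinose and the peak shifts appear only with active GH62, I would be highly confident that the preparation contains arabinofuranose-substituted xylo-oligosaccharides, with little risk that another source explains both observations.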